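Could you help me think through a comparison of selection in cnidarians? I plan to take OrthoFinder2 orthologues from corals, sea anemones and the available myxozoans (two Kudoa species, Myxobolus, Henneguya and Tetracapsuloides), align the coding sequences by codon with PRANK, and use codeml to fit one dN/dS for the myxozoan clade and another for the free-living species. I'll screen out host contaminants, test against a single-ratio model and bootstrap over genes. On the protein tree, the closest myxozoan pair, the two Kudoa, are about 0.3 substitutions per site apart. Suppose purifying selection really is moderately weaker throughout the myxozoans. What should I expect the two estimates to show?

The Kudoa distance is the difficulty. A protein divergence of 0.3 implies dN of roughly 0.15, so at dN/dS of 0.05–0.1, dS is already roughly 1.5–3 for your closest pair. Branches between genera will be thoroughly saturated. There, the fitted dS depends heavily on model assumptions and base composition, and bootstrapping genes preserves that bias. Testing relaxation would require much closer species pairs, with dS below about 1, or within-species polymorphism.

Expect two low ratios that may differ significantly, but whose gap could be exaggerated, erased or reversed. Even a higher myxozoan value would not reliably demonstrate the weaker selection you have assumed.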